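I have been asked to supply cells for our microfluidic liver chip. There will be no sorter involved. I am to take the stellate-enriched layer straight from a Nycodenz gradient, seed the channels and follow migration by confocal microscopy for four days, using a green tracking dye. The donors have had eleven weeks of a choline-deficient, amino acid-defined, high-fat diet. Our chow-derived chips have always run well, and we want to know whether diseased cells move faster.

Sterilizing the chip won't protect it from bacteria that arrive with the cells. On this diet they are probably already in the liver, having crossed from the gut, so our clean chow runs offer little reassurance.

I'll leave the EGTA perfusion plain, then include penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL in the digest, washes, gradient and dye buffer. The reservoir medium gets antibiotics too, because I can't assume sterility. Effects on migration are unknown to me, so chow cells get identical treatment.

First I'll run one diet channel, one chow channel and one with buffer alone, on separate reservoirs, checking daily. If only the diet channel grows bacteria, I'll follow up with liver 16S qPCR.

The green dye has to go. Even fibrotic livers on this diet yield large, droplet-packed cells with their own green fluorescence. I'll use far-red and load gently, since they damage easily. They seem to be stellate cells, but macrophages remain possible, so I'll finish with desmin, CD45 and F4/80 staining.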